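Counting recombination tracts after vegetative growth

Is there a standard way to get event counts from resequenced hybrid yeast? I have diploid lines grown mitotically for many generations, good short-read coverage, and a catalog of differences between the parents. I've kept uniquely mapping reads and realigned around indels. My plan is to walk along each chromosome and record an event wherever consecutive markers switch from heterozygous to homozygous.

Add a minimum of ten consecutive SNPs from the same parent, applied before you join nearby runs. Your processing helps, but even around 70x it can leave false homozygous calls. These can cluster because nearby sites are read from the same fragments, making doublets and triplets particularly untrustworthy. Real tracts are scarce enough for such mistakes to distort the count.

Also make sure the markers were heterozygous in the starting strain, and rule out deletions by depth.

Treat ten as an opening guess, as it hasn't been established across hybrids and callers. You can check it by sporulating a few of your own lines and sequencing a full four-spore tetrad from each. An allele that was really lost cannot reappear, so true tracts come out 4:0, whereas 2:2 or 3:1 exposes a miscall. Tally the failing fraction by SNP count, put the threshold where failures stop for good, and use it across lines of similar coverage.

Some short runs will be real. List them as unconfirmed until spores or Sanger reads settle the matter.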